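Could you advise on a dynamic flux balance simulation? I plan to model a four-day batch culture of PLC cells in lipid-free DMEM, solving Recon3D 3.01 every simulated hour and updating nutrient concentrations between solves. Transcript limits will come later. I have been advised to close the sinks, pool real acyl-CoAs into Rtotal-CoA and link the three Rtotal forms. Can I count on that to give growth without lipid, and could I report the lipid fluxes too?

Yes, you can count on it to restore growth without a lipid supply. It has not been shown to give accurate lipid fluxes, and the proportions in the pool are an assumption.

Each hourly solve is an ordinary flux balance problem with the same gap. Biomass needs Rtotal, Rtotal2 and Rtotal3, but the network cannot make them from real acyl-CoAs, so lysophosphatidic acid synthesis is blocked. With the defaults, your simulated culture would draw on a triglyceride sink that never appears in your medium inventory. With sinks closed and no repair, the growth curve would be flat from the first hour.

Prepare the model before starting the time loop.

1. Close all sinks and demands, and permit uptake only of oxygen and the components of your DMEM. Make sure your hourly updates preserve those closures.

2. Introduce the reaction 1 stearoyl-CoA + 1 palmitoyl-CoA + 1 oleoyl-CoA + 1 octadecadienoyl-CoA ↔ 4 Rtotal-CoA.

3. Add reversible conversions among the Rtotal, Rtotal2 and Rtotal3 forms so that they behave as a single pool.

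4. Test production of each of the four donors on the starting medium, including the particular octadecadienoyl isomer you use. The reaction needs all four, so one unavailable donor disables it.

5. Confirm growth on the starting medium. In a separate copy with every uptake closed, confirm that neither ATP nor carbon can be produced.

Leave the transcript limits until those checks pass. A zero value for SPTLC3 shuts the SERPT reaction and abolishes growth even in the repaired model, which could make a working patch look like a failure.

Then run the four-day simulation with the patched model, and present any lipid fluxes as consequences of the assumed acyl mixture.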